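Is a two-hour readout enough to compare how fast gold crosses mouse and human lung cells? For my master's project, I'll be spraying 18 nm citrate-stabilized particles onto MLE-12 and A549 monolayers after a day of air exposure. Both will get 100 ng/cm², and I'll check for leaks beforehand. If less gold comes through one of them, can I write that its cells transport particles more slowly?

Your reading arises from particles passing first through surface liquid and then through cells. That liquid is about 70 µm deep on MLE-12 but under 10 µm on A549. Expect MLE-12 to trail at two hours, most likely through dilution and extra distance, and catch up by 24.

Just before spraying, pipette the liquid from about ten spare inserts per line; 1 µL/cm² means 10 µm. Bring some of the shallower cultures up to the deeper level and see whether their two-hour transport drops. Leave out "slower cells" until you have tested that.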